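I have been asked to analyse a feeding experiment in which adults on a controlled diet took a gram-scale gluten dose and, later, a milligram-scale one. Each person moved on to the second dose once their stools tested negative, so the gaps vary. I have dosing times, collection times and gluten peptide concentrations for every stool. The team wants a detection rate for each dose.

What would let me say that a positive came from the second dose? I would need the first to have finished appearing, and negative stools cannot show that. After grams of gluten, peptides can vanish for days and return a week or more after ingestion. I cannot sort them by concentration either, because a late return can match a fresh small dose.

That leaves timing. I will give the large dose a window from half a day to at least eight days, and the small dose, if it is around 50 mg, half a day to three days. Then I will place each positive against both and attribute it only if it fits just one. Anyone whose only small-dose positives fit both gets "indeterminate, possible carryover", whatever negatives came between.

I will report two rates, one counting those people as detected and one as undetected. If everyone's windows overlap, I must say that the second dose cannot be isolated.

These windows rest on thin evidence, so I will suggest checking them in people given only the large dose and sampled identically.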